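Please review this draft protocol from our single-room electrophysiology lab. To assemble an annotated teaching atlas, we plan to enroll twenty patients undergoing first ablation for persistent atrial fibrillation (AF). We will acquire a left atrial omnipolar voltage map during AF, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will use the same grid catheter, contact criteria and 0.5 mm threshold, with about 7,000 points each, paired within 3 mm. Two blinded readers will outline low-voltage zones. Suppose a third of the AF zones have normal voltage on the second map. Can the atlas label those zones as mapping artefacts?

Calling a zone an artefact implies that the first map misreported the signal present at the time. The threshold is taken here to mean 0.5 mV, assuming that "mm" is a typo. Poor contact, sparse sampling and reader bias are unlikely to explain a third of the zones, given the shared catheter and contact criteria, dense maps and blinding. Pairing within 3 mm could blur borders but would hardly erase sizeable zones, and no ablation lesions yet exist.

The shock and any accompanying sedation could have effects lasting beyond ten minutes. However, atrial stunning is chiefly mechanical, and residual electrical depression would lower voltage on the second map, whereas these zones improve. The change of method also works in the wrong direction, because omnipolar processing recovers the largest amplitude across orientations and generally reads at least as high as a bipole recording the same activation.

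Cardioversion and pacing, however, do more than steady the recording. They change how the tissue activates. During AF, cycle lengths are often below 200 ms, and wavefronts collide, fragment and meet partly recovered muscle, producing truly small electrograms. At 600 ms, the same muscle recovers fully and activates coherently from one direction. Voltage can therefore normalize both in healthy tissue that hosted colliding wavefronts and in diseased tissue that conducts poorly only at high rates or from certain directions. In either case, the AF measurement was correct. The paced map cannot separate these possibilities from measurement error, and the same cutoff does not carry the same meaning in both rhythms.

Labelling these zones as artefacts would thus carry a substantial risk of teaching trainees to dismiss real physiology. The acquisition can proceed, but the atlas should label them "low voltage in AF, preserved during coronary sinus pacing" and state that the comparison establishes neither artefact nor scar.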